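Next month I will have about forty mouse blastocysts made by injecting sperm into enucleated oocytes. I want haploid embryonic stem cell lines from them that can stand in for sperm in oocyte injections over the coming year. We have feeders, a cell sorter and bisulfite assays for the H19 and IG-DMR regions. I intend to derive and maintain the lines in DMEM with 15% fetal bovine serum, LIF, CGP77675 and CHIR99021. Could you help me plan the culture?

What stands out is the year in serum. Even with those inhibitors, both regions gradually lose paternal methylation, and birth rates follow. Keep 1.5 µM CGP77675, 3 µM CHIR99021, 1,000 U/mL LIF and feeders from blastocyst plating onward. Use your serum medium for the outgrowth and one or two passages, then move permanently to serum-free DMEM/F12 and Neurobasal (1:1) with N2, B27 and 2 mM GlutaMAX. Do not omit serum at plating, because those outgrowths fail to passage. Run your bisulfite assays both early and late.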